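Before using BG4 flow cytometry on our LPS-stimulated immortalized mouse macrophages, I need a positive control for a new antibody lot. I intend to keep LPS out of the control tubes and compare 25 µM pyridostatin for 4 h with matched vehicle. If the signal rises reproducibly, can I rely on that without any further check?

Yes, that establishes that your pyridostatin is active and your stain detects G-quadruplex stabilization in unstimulated cells. Omitting LPS is right, because in at least one such line, adding it with or before pyridostatin eliminates the rise and could make a good antibody look faulty.

The control does not establish stabilization during co-treatment, or that quadruplexes explain the cytokine suppression, which occurs even when staining stays flat. Describing co-treated cells requires staining them alongside LPS-only cells. For your present purpose, accept the lot on a reproducible rise in the unstimulated pair.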